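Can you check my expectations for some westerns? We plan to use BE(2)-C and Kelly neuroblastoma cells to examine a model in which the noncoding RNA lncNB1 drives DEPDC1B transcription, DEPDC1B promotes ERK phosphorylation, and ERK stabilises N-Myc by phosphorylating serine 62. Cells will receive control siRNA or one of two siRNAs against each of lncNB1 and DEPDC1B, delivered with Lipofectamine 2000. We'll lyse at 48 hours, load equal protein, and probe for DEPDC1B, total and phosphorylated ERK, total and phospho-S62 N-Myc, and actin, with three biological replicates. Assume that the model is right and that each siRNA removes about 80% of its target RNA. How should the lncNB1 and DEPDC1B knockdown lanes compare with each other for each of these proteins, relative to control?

Let's draw the chain: lncNB1, then DEPDC1B, then phospho-ERK, then phospho-S62 and stable N-Myc. Both knockdowns cut it at or above DEPDC1B, so everything we blot should move in the same direction with either.

Should it move equally far? Direct siRNA leaves about 20% of DEPDC1B message. Knocking down lncNB1 leaves about the same if transcription depends proportionally on it, and more if there is some independent transcription. The indirect route also adds a lag while existing message decays. That would erase the effect at 48 hours only if turnover took days, whereas typical messages last hours. DEPDC1B protein must decay in both cases, and ERK phosphorylation and N-Myc adjust within minutes to hours. We might therefore see a somewhat weaker effect with lncNB1, but the same pattern.

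We should also consider whether N-Myc could fall simply because the cells are unwell. To explain a clear drop at equal protein loading, we would need substantial death or a general slowing of translation, which hits short-lived proteins before actin. At 48 hours, early growth slowing downstream of N-Myc loss is likelier, and the control siRNA shares the lipid exposure. Unless we see widespread detachment or disagreement between paired siRNAs, this shouldn't change our reading.

So we expect the two sets of lanes to look broadly alike. DEPDC1B, phospho-ERK, phospho-S62 N-Myc and total N-Myc should all fall relative to control, while total ERK and actin stay level. Direct knockdown should lower DEPDC1B as much as or somewhat more than lncNB1 knockdown, and downstream differences between them may be too small to resolve. Phospho-S62 should fall at least as much as total N-Myc, although their ratio may shift only modestly because the unprotected protein is degraded.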